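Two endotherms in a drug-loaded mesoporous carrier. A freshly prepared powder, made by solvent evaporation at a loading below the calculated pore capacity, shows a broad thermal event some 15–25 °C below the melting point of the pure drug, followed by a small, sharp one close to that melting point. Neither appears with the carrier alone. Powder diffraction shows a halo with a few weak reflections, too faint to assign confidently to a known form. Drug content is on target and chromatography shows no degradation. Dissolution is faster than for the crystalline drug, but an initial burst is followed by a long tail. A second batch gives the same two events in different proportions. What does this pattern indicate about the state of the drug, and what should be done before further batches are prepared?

The pattern most likely indicates two crystalline populations: nanocrystals confined in the pores, whose small size lowers and broadens their melting, and a little bulk crystalline drug outside, which melts normally. Amorphous drug may also be present, but the halo cannot establish this because the carrier usually gives one too. The burst fits release of amorphous or finely divided drug, and the tail fits external crystals or slow escape from deep pores. The changing proportions suggest poorly controlled evaporation. Staying below calculated capacity does not ensure that the drug enters the pores.

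Before making more, exclude the two main alternatives, residual solvent or a solvate, and a metastable polymorph. Run TGA alongside DSC, since mass loss across the broad event points to solvent. Then compare heating rates of 2, 10 and 20 °C/min. An intervening exotherm, or a sharp peak that grows on slower heating, suggests conversion during the scan. A longer diffraction scan against known forms and a physical mixture should help assign the reflections. The clearest test of confinement is one small loading in a carrier with a different pore size, as narrower pores should lower the broad event.

Estimate the external fraction from the sharp peak's enthalpy, treating it as a minimum because molten drug can enter the pores during heating. Polarised light microscopy provides a quick cross-check.

If confinement is confirmed, review the evaporation temperature before reducing the loading. Cool evaporation under vacuum can leave crystals, probably because the solution saturates before the drug is adsorbed. If the drug tolerates heat, evaporate at the solvent's atmospheric boiling point and apply vacuum only once no liquid is visible, since vacuum keeps the liquid cool even in a hot bath. This may not help every drug and carrier, so compare hot and cool batches by DSC, diffraction and non-sink dissolution.

If crystals persist or heating is unsuitable, dry the carrier and add concentrated drug solution in portions no larger than the available pore volume, drying between additions under fixed conditions. Try the present loading alongside about two thirds and half of it, and choose the highest that reproducibly shows no sharp peak. If the drug must be fully amorphous, use narrower pores or a loading nearer monolayer coverage. Melt loading is a useful fallback for a thermally stable drug.

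Confined crystals can be acceptable if their performance is consistent, so recheck DSC and dissolution after two to four weeks at 40 °C and 75% relative humidity.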